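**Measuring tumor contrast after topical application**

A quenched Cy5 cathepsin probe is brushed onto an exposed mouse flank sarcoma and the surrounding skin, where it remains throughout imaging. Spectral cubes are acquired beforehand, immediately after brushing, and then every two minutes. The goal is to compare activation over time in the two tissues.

Intact probe glows too, so fitting a single dye spectrum inflates apparent activation in normal tissue. Because its spectrum can be shifted, fit it separately. Take the intact reference from freshly brushed skin and the activated reference from tumor at peak activation, subtracting the matching autofluorescence from each. Unmix every cube into these two components plus tissue and stage, using nonnegative weights. Plot only the activated signal above its pre-probe value, per treated area. The shift may not hold for every probe, so check that the peak-normalized references differ more than replicates do.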